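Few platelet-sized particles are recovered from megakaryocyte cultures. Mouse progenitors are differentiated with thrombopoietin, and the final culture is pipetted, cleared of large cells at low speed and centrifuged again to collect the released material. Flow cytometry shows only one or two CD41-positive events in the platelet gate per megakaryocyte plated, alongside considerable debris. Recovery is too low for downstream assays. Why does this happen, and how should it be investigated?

The likeliest explanation is that static culture is poor at releasing platelets. Megakaryocytes shed hundreds to thousands each in vivo, helped by blood flow, whereas a few per cell is common in a dish. Incomplete maturation or mistimed harvesting lowers this further, and collection can lose much of what remains.

First, inspect the cultures daily and measure CD41, CD42 and ploidy. Small, low-ploidy cells indicate a differentiation problem, so check TPO, serum batch and crowding. Large cells without proplatelets suggest an early harvest or poor terminal conditions, while collapsed extensions and rising debris suggest a late one. Fetal liver cultures usually peak around days 4 to 5, and marrow cultures tend to be later and less productive. Enrich on a 1.5%/3% BSA gradient, replate and compare harvests over 12 to 48 hours.

If mature cells extend poorly, replate half without serum for 24 hours, keeping TPO constant. This appears to hold them in G1, when proplatelets form. Results vary between labs, and more proplatelets may not mean more functional platelets, so compare viability and recovery in both halves.

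If proplatelets are plentiful, count every fraction of one harvest using counting beads. The clearing spin can remove proplatelets along with their parent cells, and a weak second spin leaves platelets behind. Add 1 µM PGE1, pipette gently and consistently, clear at 100 to 200 g for 5 minutes, then collect at about 1,000 g for 10 minutes, at room temperature with low brake.

Check the measurement with mouse blood platelets, which can also be processed alongside to estimate losses. Cultured platelets are often larger and may fall outside that gate. Conversely, debris carries CD41, so include CD42b, calcein AM and annexin V, and confirm a response to thrombin.

If maturation and recovery are both sound, scale up or introduce shear, expecting only a partial improvement. Otherwise, choose flow or imaging assays that need few particles, or use blood platelets where the question allows.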